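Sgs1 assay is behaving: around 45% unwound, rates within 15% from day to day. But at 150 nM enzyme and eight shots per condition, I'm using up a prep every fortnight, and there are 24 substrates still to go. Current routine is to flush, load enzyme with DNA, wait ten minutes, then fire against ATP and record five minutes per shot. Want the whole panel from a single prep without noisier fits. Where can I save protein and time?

Your biggest saving is probably fewer shots and less loading waste, since neither changes the reaction. I'd work in this order.

1. Refit existing data using only the first four or five good shots. If rates and uncertainties hold up, you save up to half the protein fired. Day-to-day variation may well outweigh shot noise.

2. Compare the volume loaded with the volume recorded. Flush with buffer, use smaller syringes if available, and load only enough for priming and shots. Keep the shot volume above the instrument's minimum.

3. Try preincubating enzyme with ATP and magnesium, then firing against DNA, with concentrations and timing unchanged. This may raise amplitude and rate enough to use less enzyme, though that's uncertain for Sgs1. Rates then include DNA binding, so keep one order throughout, and skip this for single-turnover measurements.

4. Try 75 and 100 nM enzyme against 150 nM on your reference and likely weakest-binding substrates. Go lower only if both rate and amplitude hold, because subsaturating enzyme confounds binding with unwinding.

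5. Truncate old traces and refit. About seven half-lives is usually enough, though slow substrates may need the full five minutes.

6. Preincubate the next sample while recording the current one, keeping ten minutes for each and allowing for temperature equilibration after loading.

Before starting, budget for 24 substrates plus repeats and 20% spare. Freeze single-use aliquots and run a few reference shots daily. If one prep still falls short, pool two before aliquoting so the whole panel uses identical enzyme.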